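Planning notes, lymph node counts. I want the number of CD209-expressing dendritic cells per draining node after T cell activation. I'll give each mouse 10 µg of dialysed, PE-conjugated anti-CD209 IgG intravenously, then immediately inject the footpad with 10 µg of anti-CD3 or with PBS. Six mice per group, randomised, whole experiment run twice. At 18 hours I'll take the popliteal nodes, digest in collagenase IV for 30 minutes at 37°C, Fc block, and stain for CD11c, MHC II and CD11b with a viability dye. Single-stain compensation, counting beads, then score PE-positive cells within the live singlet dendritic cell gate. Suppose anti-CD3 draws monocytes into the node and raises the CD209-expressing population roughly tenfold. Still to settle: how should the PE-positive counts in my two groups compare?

Your PE signal records antibody that a cell has bound or swallowed over 18 hours, so the first question is whether any is left when the new cells switch on CD209. Ten micrograms in a mouse gives a few micrograms per millilitre of plasma initially, comparable to a staining concentration. The bulky PE conjugate will clear faster than plain IgG, and CD209-bearing cells elsewhere will consume some, but it would have to disappear within the first few hours to miss the recruits altogether. More likely, enough persists to label them, helped by the leaky vessels of an inflamed node and by continued receptor-mediated uptake.

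The second question is what you would see if the recruits had no CD209. Monocyte-derived cells carry Fc receptors and take up fluid, and your Fc block comes too late to prevent either process in the animal. Some PE signal could therefore appear, especially on the inflamed side of the comparison. At this modest dose, however, the conjugate competes with roughly a thousandfold excess of endogenous IgG, and fluid uptake is inefficient beside receptor capture. I would expect a dim shift that could affect gate placement, but is unlikely to mimic a bright population. A few anti-CD3 mice given a PE-conjugated isotype control would set that boundary.

Finally, digestion could trim surface CD209, and lysosomes will degrade some internalised PE. Neither is likely to erase the signal, since internalised label is protected from collagenase and uptake continues while antibody is available. Both groups also receive the same digestion.

You should see clearly more PE-positive dendritic cells per node after anti-CD3 than after PBS, on the order of the tenfold rise you suppose. The exact ratio may move somewhat because the latest arrivals are dimmer and background weighs more heavily on the small PBS count, but the plan should report the increase.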